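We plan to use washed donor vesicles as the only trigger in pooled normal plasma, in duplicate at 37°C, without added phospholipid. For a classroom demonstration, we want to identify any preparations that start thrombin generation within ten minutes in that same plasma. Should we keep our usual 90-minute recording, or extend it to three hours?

Keep the usual recording. You do have a small stimulus facing a natural inhibitor, which tends to make responses slow and incomplete. Tissue factor pathway inhibitor may well leave many of your curves unfinished. Anyone quantifying every donor would need to block it with antibodies, using plasma from low-contact-activation tubes to keep blanks flat.

But your decision is made at minute ten. A preparation that is held back beyond then is correctly rejected, since it would face the same inhibitor in class. Nothing about its tail can change that verdict. Leave the plasma untreated, run your normal blanks, and choose any preparations whose duplicates both start in time.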